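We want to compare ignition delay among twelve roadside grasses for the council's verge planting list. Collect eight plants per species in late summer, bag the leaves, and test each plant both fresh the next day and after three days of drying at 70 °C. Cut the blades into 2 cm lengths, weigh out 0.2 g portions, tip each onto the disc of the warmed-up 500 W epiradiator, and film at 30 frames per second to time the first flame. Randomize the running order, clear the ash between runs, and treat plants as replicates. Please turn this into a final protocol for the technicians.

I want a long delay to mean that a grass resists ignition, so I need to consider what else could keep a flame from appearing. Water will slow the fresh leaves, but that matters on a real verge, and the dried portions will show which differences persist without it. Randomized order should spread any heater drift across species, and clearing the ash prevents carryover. A short delay needs to mean something too, and it will not if the flame appears while the technician is still tipping the sample. Could the heater be too fierce for so fine a fuel? Nothing in the plan settles that. A small amount of experimental work suggests that grass in contact with the hot disc usually lights at once, so all twelve species could score nearly zero. Faster filming would not rescue the comparison.

My protocol therefore holds the leaves about 1 cm above the disc on 2-mm wire mesh, where a thermocouple should read 370–400 °C before loading. Technicians should begin with spare portions of the driest, thinnest leaves and the wettest, thickest ones, adjusting the height until both flame after a delay well beyond placement time. With that height locked, they should run the fresh and dried 0.2 g portions in random order, time placement to first flame from the film, clear the ash, and treat plants as replicates.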